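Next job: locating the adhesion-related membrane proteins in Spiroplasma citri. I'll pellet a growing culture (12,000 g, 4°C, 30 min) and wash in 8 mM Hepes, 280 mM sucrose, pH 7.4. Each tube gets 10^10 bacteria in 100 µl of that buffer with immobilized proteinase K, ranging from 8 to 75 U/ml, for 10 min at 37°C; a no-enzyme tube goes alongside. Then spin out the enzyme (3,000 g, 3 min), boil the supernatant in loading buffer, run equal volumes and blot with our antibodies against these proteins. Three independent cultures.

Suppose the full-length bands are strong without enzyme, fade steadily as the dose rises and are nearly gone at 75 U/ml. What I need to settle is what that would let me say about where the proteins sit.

Let's ask what protease shaving relies on: the enzyme must reach the surface while the membrane keeps it out. In many bacteria a wall supports that membrane. Spiroplasma has none, so could we be breaking cells open? To erase an internal protein's band, we would have to breach nearly all of them and get enzyme inside. Here, 280 mM sucrose gives osmotic support to a sterol-containing membrane, digestion lasts only ten minutes, and bead-bound enzyme could hardly enter even a leaky cell. A little lysis cannot explain near-complete loss. The missing wall actually helps the beads reach surface proteins.

We also rely on bacteria staying suspended when we remove the beads. Three minutes at 3,000 g is only a fortieth of the harvesting spin in force multiplied by time, and the no-enzyme tube retains strong bands. Beads might trap some cells, but hardly most of 10^10.

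We can therefore conclude that these proteins are surface-exposed, with most detectable copies presenting a cleavable region outside the cell. Reprobing for a cytoplasmic protein, which should stay level, would document both integrity and recovery. The result doesn't tell us how the proteins are anchored or whether their entire length lies outside.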